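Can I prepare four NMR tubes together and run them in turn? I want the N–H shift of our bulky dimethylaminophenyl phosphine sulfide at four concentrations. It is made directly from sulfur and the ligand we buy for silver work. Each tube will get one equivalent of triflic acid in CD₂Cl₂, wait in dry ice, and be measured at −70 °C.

The queued tubes won't freeze, as your solvent stays liquid well below dry ice temperature. Acidifying a phosphorus adduct does call for thought, because a weakly held partner that can precipitate may leave and surrender phosphorus to the proton. This ligand's AgCl complex does so with cold triflic acid, and needs HCl, which apparently retains silver as soluble P–AgCl₂⁻.

That route requires a labile metal, however, and your compound contains none. Its phosphorus is occupied by a robust covalent bond to sulfur, and there is no silver chloride to come down.

Make all four together with triflic acid as planned. Cap them, keep them in the bath, and allow each about ten minutes to equilibrate in the probe before acquiring.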